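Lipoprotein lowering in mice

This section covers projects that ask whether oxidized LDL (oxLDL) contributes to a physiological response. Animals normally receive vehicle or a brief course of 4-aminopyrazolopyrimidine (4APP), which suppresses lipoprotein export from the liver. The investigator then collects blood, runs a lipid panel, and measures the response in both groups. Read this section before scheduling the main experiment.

A quick report that "cholesterol halved, so oxLDL halved" can understate the remaining exposure about twofold and wrongly clear oxLDL of any role. Mice keep oxidizing their residual LDL, and oxidation per unit can roughly double. With vehicle set to 1:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

Here, 0.5 × 2 returns you to 1. Begin every project with a pilot.

1. Stabilize samples at once with EDTA and antioxidants, so that readings reflect the animal's state. Record cholesterol solely as evidence of drug action.
2. Load the same plasma volume from each mouse for E06 (oxidized phospholipid) and apolipoprotein B (apoB) immunoassays. Equal volumes preserve differences in concentration. Run native and oxidized LDL standards to show that the assay distinguishes them.
3. Pass the pilot only if oxLDL per mL falls, because this is what tissues encounter. Base the threshold on assay precision and vehicle variability. Keep E06/apoB in its own column, as it describes only the average particle.
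4. Obtain an independent estimate, since one antibody can mislead. Purify LDL by gel filtration, pooling if needed, assay 8-isoprostane or lipid hydroperoxides at equal protein, and apply the equation.
5. If the pilot fails, limit oxidation as well. Nox2-deficient mice carry reduced but detectable oxLDL, and 4APP can lower oxLDL-dependent serum activity in them when it fails in wild types. Make drug and vehicle comparisons within genotypes, because losing this oxidase has other consequences.
6. Restore oxLDL or native LDL at matched apoB to establish specificity. The effect should return only with oxLDL. Screen each native lot, because background oxidation depends on handling and age.

This guidance rests on limited evidence from short dosing in C57BL/6 mice. The unchanged total is inferred, its mechanism is unsettled, and vascular effects are untested. Remeasure for prolonged treatment, hyperlipidemic strains, or drugs that enhance clearance. Projects concerned only with total lipoproteins can still rely on cholesterol.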